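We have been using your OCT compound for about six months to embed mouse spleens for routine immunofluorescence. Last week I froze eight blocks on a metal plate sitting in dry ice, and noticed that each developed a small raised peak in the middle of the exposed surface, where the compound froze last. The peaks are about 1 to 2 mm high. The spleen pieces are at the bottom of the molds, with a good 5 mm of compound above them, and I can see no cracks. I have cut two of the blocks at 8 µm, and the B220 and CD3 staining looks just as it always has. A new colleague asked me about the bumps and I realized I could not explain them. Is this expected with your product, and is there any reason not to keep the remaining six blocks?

Yes, that is normal for OCT, and there is no reason to discard the six blocks. The compound is mostly water, which expands as it freezes. On a cold plate it solidifies from the bottom and sides, so the last liquid in the middle is pushed upward and freezes into a small peak, just as often happens with ice cubes.

Your spleens were at the bottom and froze well before the peak formed. With no cracks and normal B220 and CD3 staining in the two you have cut, there is nothing to change in your method.

If a peak stops a block sitting flat on the chuck, shave it off with a razor blade or bed it in a little extra OCT. Keep the remaining blocks tightly wrapped in a sealed bag at −80 °C so they don't dry out, and give them about 30 minutes to reach cryostat temperature before cutting.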